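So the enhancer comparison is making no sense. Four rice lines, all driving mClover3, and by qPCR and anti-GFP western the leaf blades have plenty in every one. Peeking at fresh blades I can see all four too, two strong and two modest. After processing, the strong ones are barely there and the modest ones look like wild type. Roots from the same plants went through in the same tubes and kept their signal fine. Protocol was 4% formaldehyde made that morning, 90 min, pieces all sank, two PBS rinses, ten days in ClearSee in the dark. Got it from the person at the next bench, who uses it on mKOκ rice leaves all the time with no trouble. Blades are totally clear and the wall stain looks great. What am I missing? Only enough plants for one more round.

My best bet is underfixation. In rice blades, mClover3 needs both surface scraping and longer fixation to survive ClearSee, whereas 90 minutes suffices for mKOκ. Poor penetration is the likely, unproven reason. Roots are easier to fix, and sinking doesn't prove adequate fixation.

Scrape the adaxial surface two or three times with a razor, keeping it wet. Fix 5 mm pieces in fresh 4% formaldehyde with 0.1% Silwet L-77 for three hours under vacuum, releasing and reapplying it five times initially, then every 15 minutes. Rinse and clear as before.

Modest lines may still fade, so first follow offcuts from one fresh, after fixation and daily in ClearSee. If fixation dims them, try 2% formaldehyde at pH 7.4. If clearing does, stop earlier, using thin strips.

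Also compare the lines in fresh blades, hand sectioned or scraped, since processing losses could distort your ranking. Image at 488 nm, collecting 500 to 540, with matched leaf ages, identical settings and wild type. Use the westerns as support. Anti-GFP staining of sections is your fallback.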